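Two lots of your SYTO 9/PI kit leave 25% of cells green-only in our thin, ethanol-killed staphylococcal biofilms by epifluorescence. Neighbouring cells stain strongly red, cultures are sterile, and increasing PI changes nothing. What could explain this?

The likeliest explanation is that some dead cells have lost their nucleic acids, leaving PI nothing to bind. SYTO 9 can still stain their perimeter, which looks solid green by epifluorescence. Two lots and bright red neighbours make faulty dye unlikely, while sterile cultures argue against survivors.

This may not occur in every system, so check for hollow green rings, ideally by structured illumination. Alternatively, image one field after DAPI, then PI, then SYTO 9. Empty cells appear only at the last step and should count as damaged.

To separate other causes, stain one killed biofilm with 30 µM PI alone and another with both dyes for 15 minutes. Image untouched fields, red first, and compare with transmitted light.

- If every cell is red only when SYTO 9 is omitted, it is masking weaker PI staining. Reduce SYTO 9 to 1 to 2 µM and add it after PI, as this can help even when extra PI doesn't.
- If every cell shows red in both raw images, suspect PI bleaching during viewing or green dominating the overlay. Lower the illumination, use separate bandpass filters, and score any cell above the live control's red level as PI-positive.
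- If a quarter remain unstained with PI alone but take up DAPI, they are probably dead but still excluding PI. Try fresh 70% isopropanol for an hour or 80°C for 15 minutes, then rinse with saline. If the negatives sit within clumps, disperse a sample to check dye access.

Please confirm any adjustment on untreated biofilm, where extracellular DNA can make live cells appear red. If the discrepancy remains, try SYTOX Green alone, though it also misses empty cells. Use colony counts for survival, since these stains report only membrane integrity.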